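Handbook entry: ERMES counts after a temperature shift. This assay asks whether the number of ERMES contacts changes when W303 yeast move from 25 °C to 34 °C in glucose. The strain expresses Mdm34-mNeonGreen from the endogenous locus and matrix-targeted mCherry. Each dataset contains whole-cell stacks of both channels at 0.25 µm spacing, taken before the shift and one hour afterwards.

Count the foci in the existing stacks and compare the time points as usual. Extra validation is needed when the reporter is C-terminally tagged Mmm1, an ER-anchored subunit that forms foci away from mitochondria and its partners in about a quarter of cells. This strain reports Mdm34 alongside a matrix marker, so it is already suitable.

1. Detect green foci in three dimensions with consistent settings, so that processing does not create a difference between samples.
2. Score association with mCherry slice by slice, because projections hide separation in depth. Include foci at a tubule's edge, since ERMES lies on the mitochondrial surface.
3. Calculate foci per cell for each independent culture, because cultures are the replicates. Five or six is a reasonable starting expectation in glucose.
4. If numbers drop, examine network shape, spot brightness and Mdm34 abundance, since the same protein may have gathered into fewer sites.
5. Report the result as mitochondria-associated ERMES foci, because the assay neither detects other tethers nor measures lipid transfer.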